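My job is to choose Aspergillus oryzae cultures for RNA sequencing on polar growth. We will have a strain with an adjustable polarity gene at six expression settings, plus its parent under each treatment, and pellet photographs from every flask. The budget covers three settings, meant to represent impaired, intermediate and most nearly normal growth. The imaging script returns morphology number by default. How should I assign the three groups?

I need groups that differ in recovery, and the default score may not track that. It is blind to uniform size changes, and lower solidity can swallow the benefit of lower aspect ratio. That is how an inducible A. niger mutant keeps a flat morphology number in shake flasks while partly recovering. I don't know that A. oryzae does it, but mislabelled groups would waste the sequencing.

So I'll pull out diameter, area, aspect ratio, solidity and pelleted share, and graph each against the identically treated parent.

What if the rounder pellets are also less solid? I shouldn't file them under impaired without looking. I'll mask the names, go through about 20 correctly traced pellets per strain and setting, and try shaving off the fringe digitally, using one value that keeps the cores. If the fringe looks closer to the parent's and the solidity drop goes away, I'll read it as outgrowth and ignore it for grouping. If the fringe looks worse or the drop stays, I'll record a defect.

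I'll order the settings by distance from the parent in diameter, aspect ratio and pelleted share, and submit the farthest, a middle one and the nearest.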